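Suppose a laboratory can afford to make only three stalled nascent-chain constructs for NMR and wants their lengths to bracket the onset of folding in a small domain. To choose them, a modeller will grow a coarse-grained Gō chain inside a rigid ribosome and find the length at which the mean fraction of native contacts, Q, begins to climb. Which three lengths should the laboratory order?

The simulation adds a residue, runs for an interval τ and counts contacts, so its output at length L is really Q(L, τ). For CI2 under Brownian dynamics in a repulsive ribosome, too short a τ inflates Q. Similar inflation here could put the apparent onset too early and waste the constructs.

To choose τ, assume that the competition between synthesis and refolding is what must be preserved. With real time per residue t, and simulated and experimental refolding times F_sim and F_exp, a chain of N residues requires

Nτ / F_sim = Nt / F_exp.

Cancelling N gives

τ = t × F_sim / F_exp.

Take F_sim from a model calibrated to the experimental folding free energy.

Because the first step was assumed, this is a starting estimate. A sufficiently long interval must also satisfy Q(L, τ) ≈ Q(L, 10τ) at every length. Compare the means of about 50 production trajectories and about five at 10τ, increasing τ until they agree within sampling uncertainty. Then order constructs just before, at and just after the rise in that converged curve.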